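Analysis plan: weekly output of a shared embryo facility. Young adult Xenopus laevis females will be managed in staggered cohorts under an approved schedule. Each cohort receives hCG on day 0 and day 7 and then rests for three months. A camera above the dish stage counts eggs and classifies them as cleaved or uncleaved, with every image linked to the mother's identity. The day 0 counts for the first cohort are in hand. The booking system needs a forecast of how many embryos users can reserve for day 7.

Egg number and cleavage will be forecast separately. For each female, N is her day 0 egg count and p is the proportion cleaving among about 200 imaged eggs. Her day 7 forecast will be N eggs and 0.65 × p × N embryos, and bookings will be based on the cohort total.

We will not reduce N, since a rested female lays about as much a week later. Nor will we carry p forward, because any loss is likelier to lie in fertilisability. A normal egg count on the camera could otherwise conceal an embryo shortage of about a third. An order for E embryos will therefore be allotted E / (0.65 × p) eggs, spread over several separately handled clutches. Orders beyond the forecast will require additional females.

The cleavage reduction is less well supported than the stable yield and may prove milder. After several cycles, we will replace 0.65 with mean day 7 cleavage divided by mean day 0 cleavage. Rested cohorts fertilised that day with the same sperm will help separate re-induction effects from poor fertilisation days.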